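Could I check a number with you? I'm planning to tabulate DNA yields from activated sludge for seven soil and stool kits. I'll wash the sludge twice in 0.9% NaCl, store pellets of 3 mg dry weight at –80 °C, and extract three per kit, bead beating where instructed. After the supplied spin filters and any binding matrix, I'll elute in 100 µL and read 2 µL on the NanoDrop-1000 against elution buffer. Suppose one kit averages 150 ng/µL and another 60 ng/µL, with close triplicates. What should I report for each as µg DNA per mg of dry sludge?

The arithmetic gives 5.0 and 2.0 µg/mg, but I'd report those only as apparent yields by A260 until you have a DNA-specific measurement. In 100 µL, your readings correspond to 15 and 6 µg, each divided by 3 mg, assuming you carry all the lysate forward.

What I wonder is how much of that absorbance is DNA. Sludge is rich in humic material and RNA, and both absorb at 260 nm. Could enough get through the kits to matter? Your readings correspond to absorbances of 3.0 and 1.2 over a 1 cm path. Very roughly, a few micrograms of humics in the eluate would add one absorbance unit, and a 3 mg pellet could contain a few hundred micrograms. So carryover of a percent or two could rival the whole gap between kits. Active biomass also generally holds more RNA than DNA, and some can copurify without an RNase step.

Saline washes won't remove floc-bound humics, and the buffer blank won't subtract them. Nor will the error cancel between kits, since cleanup chemistry is one of the main ways they differ. Close triplicates can simply mean reproducible carryover. The true yields could therefore be substantially lower, and even the ranking could change.

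I'd measure diluted eluates with a double-stranded DNA dye, such as Qubit or PicoGreen, and divide the dilution-corrected ng/µL by 30 to get µg/mg. Keep the NanoDrop ratios alongside as purity indicators.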